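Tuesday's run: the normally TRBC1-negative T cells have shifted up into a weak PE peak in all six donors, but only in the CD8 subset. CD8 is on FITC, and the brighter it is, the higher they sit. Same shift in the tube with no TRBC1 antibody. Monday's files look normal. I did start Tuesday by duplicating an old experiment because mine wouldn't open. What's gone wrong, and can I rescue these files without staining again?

This is almost certainly undercompensation of FITC into PE, and yes, you can rescue the files. The duplicated experiment probably brought along an old compensation matrix or old detector voltages. A shift that tracks CD8 brightness and persists without TRBC1 antibody is just what leftover FITC signal looks like.

First compare the voltages and matrices in Monday's and Tuesday's files. If the voltages match and daily QC was stable, apply Monday's matrix to copies of Tuesday's files. Most digital cytometers store uncompensated data, so nothing has been lost.

If the voltages differ, Monday's matrix won't transfer. Run single-stained beads at Tuesday's settings and calculate a new one, which needs no more donor cells. Failing that, use your tube without TRBC1 and increase the FITC subtracted from PE until the CD8-bright and CD8-negative T cells have the same PE median. Apply that value to all six donors and record the adjustment.

On a biexponential plot, the TRBC1-negative cells should now lie level as CD8 increases, although some extra spread at the bright end is normal. Check the other channel pairs too, since the whole matrix may be wrong. You'd only need to rerun samples if signals went off scale or the voltages were too low to resolve the peaks.

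Before the next run, save a clean template with current settings so the old ones don't get copied again.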